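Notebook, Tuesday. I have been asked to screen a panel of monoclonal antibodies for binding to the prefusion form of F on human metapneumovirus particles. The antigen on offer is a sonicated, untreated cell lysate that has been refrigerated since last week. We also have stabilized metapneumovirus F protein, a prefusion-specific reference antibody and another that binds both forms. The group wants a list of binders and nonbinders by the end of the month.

A quick screen could label our best prefusion-specific antibodies as nonbinders. On RSV A2, sonication and a few days of refrigeration can leave almost no prefusion F. Metapneumovirus has a related F, but I cannot assume the same rate, so I must measure it.

I will titrate samples beside the stabilized protein in a sandwich ELISA whose capture antibody blocks neither reference antibody. For each detector, concentration equals the standard concentration at a linear-range absorbance times the sample's dilution factor at that absorbance. Prefusion-specific concentration divided by total concentration gives my ratio.

Above all, I need fresh material, scraped and clarified cold without sonication, harvested when that ratio is highest and used that day. Fixing last week's lysate would reverse nothing.

For longer work, I will fix fresh aliquots for 12–24 hours at room temperature across a formaldehyde series, including an untreated control. RSV's window of roughly 0.02–0.2% is only a starting guess. I will choose the middle of the range retaining both ratio and total F, then check storage stability and inactivation separately.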